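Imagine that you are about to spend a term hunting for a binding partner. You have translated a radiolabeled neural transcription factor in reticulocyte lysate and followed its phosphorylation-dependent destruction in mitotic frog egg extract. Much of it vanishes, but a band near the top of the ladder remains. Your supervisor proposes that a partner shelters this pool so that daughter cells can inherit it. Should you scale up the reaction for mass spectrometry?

Most people would first measure the plateau and take it as the size of the sheltered pool. Yet your preparation may have helped create that pool. Lysate kinases can phosphorylate the protein during translation. If moderate phosphorylation invites destruction and heavy phosphorylation prevents it, those molecules reach safety sooner in extract, and more survive.

So before scaling up, split a translation. Leave one portion untreated, and give another 30 minutes at 37°C with alkaline phosphatase on agarose, using enough to collapse the protein to its fastest band. Include a plain-bead control. Pass each through a desalting spin column, which removes the beads. Soluble enzyme would follow your protein into the extract.

Now add similar counts, in equal lysate volumes, to the same extract. Follow the sum of all bands relative to time zero for an hour. If treatment delays the top band and lowers the plateau, your original pool was inflated, and only what remains might justify a hunt. If the curves match, drop the treatment. This behavior is documented for just one factor, and its protection in cells is unproven.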